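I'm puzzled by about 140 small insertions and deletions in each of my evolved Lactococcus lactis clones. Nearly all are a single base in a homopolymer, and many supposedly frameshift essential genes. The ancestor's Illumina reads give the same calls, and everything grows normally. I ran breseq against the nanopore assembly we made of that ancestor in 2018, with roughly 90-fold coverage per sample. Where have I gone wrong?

Your reference is almost certainly the problem. Nanopore assemblies from 2018 often got homopolymer lengths wrong, and calls shared with the ancestor are breseq correcting those errors.

- Apply the ancestor's calls to the assembly with gdtools APPLY, or polish it with the ancestral Illumina reads using Polypolish followed by Pypolca.
- Reannotate with Bakta or Prokka, since the false frameshifts will have broken gene models.
- Rerun the ancestor, expecting almost no calls, and then the clones.

Inspect any remaining shared calls, especially in rRNA operons and IS elements, where polishing is harder. Your coverage is ample, so there's no need to resequence.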